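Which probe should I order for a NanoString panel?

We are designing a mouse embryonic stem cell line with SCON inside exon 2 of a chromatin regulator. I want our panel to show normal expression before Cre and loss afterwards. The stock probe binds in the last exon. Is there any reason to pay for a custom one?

Best answer: Yes. Add one spanning the end of exon 2 and the start of exon 3, and verify its junction specificity. SCON's donor can jump directly to exon 3, dropping the rest of exon 2 from some RNA before Cre and, at susceptible loci, nearly all afterwards. Stock probe counts may still look normal.

Compare both probes, normalised to unedited cells, before and after Cre. A junction shortfall suggests skipping. Findings vary among labs and its incidence is unknown, so confirm by sequencing RT-PCR products. Also position SCON so that skipping shifts the frame and creates an early stop.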